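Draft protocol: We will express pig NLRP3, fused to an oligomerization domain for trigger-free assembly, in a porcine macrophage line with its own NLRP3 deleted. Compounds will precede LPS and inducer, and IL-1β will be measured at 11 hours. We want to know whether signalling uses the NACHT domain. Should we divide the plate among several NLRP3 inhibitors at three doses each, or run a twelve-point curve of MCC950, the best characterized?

Comments: Background from native NLRP3 would ordinarily be a concern, but the deletion removes it. What bears on your choice is that an added domain compels the target to assemble. Molecules pressed together can be strained out of their idle conformation, and a drug that preserves that conformation may then fail even though its target remains essential.

Your oligomerization domain could do this to the closed NACHT domain on which MCC950 depends. Twelve points on a flat line would look like strong evidence that NACHT is bypassed, while leaving the question open.

Clustering that makes mouse NLRP3 trigger-independent can also make it MCC950-resistant, despite wild-type sequence and pretreatment, probably by loosening the closed form. Those fusions remain sensitive to other NLRP3 inhibitors. The evidence covers few constructs, and the pig protein may differ, so divide the plate and find out:

1. Compare MCC950 at 0.1–10 µM with oridonin at 0.5–2.5 µM, CY-09 at 1.5–6 µM and G5 at 0.3–1.25 µM, added 30 minutes ahead. These mouse ranges may need adjustment.
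2. Verify MCC950 on unfused pig NLRP3 stimulated with nigericin.
3. Run the panel on a trimerized pyrin domain, and retain only doses that leave it active.
4. Test a Walker A mutant of the fusion. Loss of activity, together with suppression by the other compounds, would show NACHT dependence whatever MCC950 does.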